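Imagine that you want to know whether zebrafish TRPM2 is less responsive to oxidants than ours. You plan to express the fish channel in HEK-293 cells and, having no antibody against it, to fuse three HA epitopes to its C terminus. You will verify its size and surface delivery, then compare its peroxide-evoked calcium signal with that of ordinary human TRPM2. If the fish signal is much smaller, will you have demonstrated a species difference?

A channel can be the right size, sit in the plasma membrane and still fail to open properly. Human TRPM2 in HEK-293 cells is the example to remember. Give it a C-terminal 3xHA tag and it passes both of your protein checks, yet its H2O2 response all but disappears, mainly because of the second and third repeats. Its ADP-ribose currents are small too, probably also on account of the tag. End the protein after one HA copy and function largely returns.

Does the fish channel suffer in the same way? Treat that as a risk to check. The same tag gives sea anemone TRPM2 a peroxide response it otherwise lacks, so you cannot even borrow the direction of the effect from another species. Your plan changes species and tag together, and so it cannot support your conclusion.

Here is how you repair it. Begin by making untagged zebrafish TRPM2, which is the most important addition. For detection, make another version with a stop codon immediately after the first HA copy.

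Next, transfect the tagged and untagged fish constructs in parallel, along with untagged human TRPM2 and a mock control. Load the cells with Fura-2, apply 10 mM H2O2, and look for responses that the tag adds as well as ones it removes.

Then turn to the second stimulus. Record whole-cell currents with the same ADP-ribose concentration and the same calcium in every pipette. Divide each current by the cell's capacitance and compare those densities. This helps you distinguish a channel that ignores peroxide from one that scarcely works at all.

Finally, see whether one epitope shows on your blot. If it is dim, your first move is to improve the blot or load more sample.

Make your species comparison between the untagged channels, and adopt the single-HA fish construct once it matches its untagged counterpart with both stimuli.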